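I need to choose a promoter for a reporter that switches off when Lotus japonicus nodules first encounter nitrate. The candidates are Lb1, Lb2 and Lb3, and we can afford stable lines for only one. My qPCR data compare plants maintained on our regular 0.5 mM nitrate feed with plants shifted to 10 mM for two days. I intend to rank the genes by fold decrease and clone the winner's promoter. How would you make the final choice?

Rebuild the ranking against plants that have had no nitrate before you clone. Your regular feed permits nodulation but may already be turning these genes down. After two days at that dose, expect Lb1 to lose nearly two thirds of its transcript, Lb2 about half and Lb3 about a third.

If the background removes a fraction f, apparent fold repression = true fold repression × (1 − f). The most sensitive gene is penalized most, so you could discard the very candidate you want.

1. Raise a fresh inoculated batch for four weeks on nitrogen-free solution.
2. Over the last two days, give replicate groups 0, 0.5 or 10 mM KNO₃, with 10 mM KCl for a fourth group.
3. Sample them on the same day, so that the natural decline of Lb1 and Lb2 with age cannot affect the ranking.
4. Quantify each candidate on its own. To separate the nearly identical pair, use a 3′ untranslated region primer for Lb1 and a 5′ untranslated region primer for Lb2.
5. Correct for amplification efficiency and normalize to the geometric mean of two references that hold steady, for example ubiquitin and eIF4A.
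6. Verify that KCl leaves expression near baseline and that 10 mM nitrate raises class 1 phytoglobin, as expected for a specific response.
7. Compute full repression as expression at 0 mM / expression at 10 mM, and f as 1 − (expression at 0.5 mM / expression at 0 mM). To detect a first encounter, favor a large f with adequate starting expression.

Don't rescale your old data with my approximate fractions. They have limited support and apply to short exposures, so include plants kept on your regular feed if you want to connect the datasets. Finally, test the chosen construct in hairy roots, because a falling transcript does not guarantee a falling reporter protein.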